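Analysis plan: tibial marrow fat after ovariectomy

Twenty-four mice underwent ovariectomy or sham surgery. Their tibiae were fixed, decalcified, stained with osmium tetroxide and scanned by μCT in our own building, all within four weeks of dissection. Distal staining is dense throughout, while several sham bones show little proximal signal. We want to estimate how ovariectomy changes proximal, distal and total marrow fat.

We will use the standard analysis on all 24 bones. Weak proximal signal can mislead when tibiae have been stored for years and flown, because the proximal cortex may split and release marrow while distal fat looks normal. Proximal and total results must then come from intact bones. Our specimens were scanned on site within a month, so that concern does not apply, and scarce proximal fat is ordinary in sham mice.

1. With group labels hidden, we will contour each marrow cavity, viewing the cross-sections as usual.
2. The proximal region will run from the growth plate to the tibia-fibula junction, and the distal region will lie below it.
3. One osmium threshold will be applied to every scan.
4. Fat volume will be the count of voxels above threshold multiplied by voxel volume. Fat percentage will be 100 × fat volume / marrow volume.
5. We will report the difference between groups, its confidence interval and the sample size for each region and for the total.

Low proximal values will be retained as real measurements.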